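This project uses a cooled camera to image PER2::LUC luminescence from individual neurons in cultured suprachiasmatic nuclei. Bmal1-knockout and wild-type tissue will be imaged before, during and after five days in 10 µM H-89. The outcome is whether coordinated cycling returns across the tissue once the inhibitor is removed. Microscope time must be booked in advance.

Recovery will be judged after two washouts. We will transfer all cultures to drug-free medium, image for three to seven days, transfer them again, and image for at least another week. Knockout tissue usually remains arrhythmic until the second change, although H-89 is reversible and wild-type tissue resumes at once. Ending after one change would therefore overstate lasting suppression, whichever detector is used. The evidence is limited and the best spacing is unknown, so we will report the proportion with repeated, coordinated peaks separately for each washout.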